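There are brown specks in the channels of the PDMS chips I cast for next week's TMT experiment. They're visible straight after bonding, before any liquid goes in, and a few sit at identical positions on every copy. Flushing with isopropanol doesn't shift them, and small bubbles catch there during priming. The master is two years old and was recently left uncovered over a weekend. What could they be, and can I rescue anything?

The repeating specks almost certainly trace to the master, most likely dust from the uncovered weekend, or possibly damaged photoresist. Both leave pits or bumps in the PDMS that can look brown in transmitted light and trap air. Specks that vary between copies are probably embedded debris.

Inspect the master at the matching positions under reflected light:

- If you see particles, blow them off with filtered nitrogen, rinse with isopropanol if it is SU-8, and cast and discard one or two PDMS layers. Use only water on positive resist, which solvents can dissolve, and avoid wiping or sonication. Resilanize if peeling gets harder.
- If features are chipped or lifting, you need a new master, so order it today or use undamaged positions on the wafer.
- For specks with no counterpart on the master, use fresh PDMS and clean cups, cure covered, and clean surfaces with tape before bonding.

The bonded chips can't be cleaned, but those with defects away from valves, cell traps and reaction chambers may be usable. Prime with the outlets closed at 3 to 5 psi until the bubbles disappear, and test a spare with dye for leaks and carryover, which would mix your TMT channels.

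Since recasting takes only a day or two, I'd make a fresh batch, checking one cast before bonding the rest, and keep these for practice.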